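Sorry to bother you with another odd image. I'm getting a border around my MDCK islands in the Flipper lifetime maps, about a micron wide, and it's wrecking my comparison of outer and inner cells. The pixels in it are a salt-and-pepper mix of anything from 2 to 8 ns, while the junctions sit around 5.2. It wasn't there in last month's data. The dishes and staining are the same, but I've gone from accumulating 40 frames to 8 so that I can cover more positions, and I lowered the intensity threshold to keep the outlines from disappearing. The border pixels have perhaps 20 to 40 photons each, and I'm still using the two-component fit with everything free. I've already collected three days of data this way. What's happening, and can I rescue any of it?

The border is almost certainly dim background that your lower threshold now lets through. A free two-component fit needs thousands of photons, so with 20 to 40 it returns nearly random lifetimes. Your three days are probably recoverable if you kept the raw photon data.

To confirm, reprocess just eight frames of an old file with the new threshold, which should produce the same border. Also pool the border pixels into one decay. A mostly flat trace means background, while a lifetime near 5 ns suggests blur or thin membrane at the island edge.

For the rescue, draw junction masks on the intensity image, excluding the fringe, and sum the photons into one decay for outer junctions and one for inner junctions per island. Aim for at least 10,000 photons each, then fit and report the intensity-weighted mean lifetime. Don't average the existing pixel lifetimes, because those fits are biased as well as noisy. If counts remain low, fix both component lifetimes from a pooled fit or use phasors.

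Compare cell-cell junctions in both groups, since the free edge has one membrane and proportionally more background, and reanalyse last month's data identically.

Eight frames is fine in future if the pooled regions reach that count. For pixel maps, return to 40 frames and bin spatially.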